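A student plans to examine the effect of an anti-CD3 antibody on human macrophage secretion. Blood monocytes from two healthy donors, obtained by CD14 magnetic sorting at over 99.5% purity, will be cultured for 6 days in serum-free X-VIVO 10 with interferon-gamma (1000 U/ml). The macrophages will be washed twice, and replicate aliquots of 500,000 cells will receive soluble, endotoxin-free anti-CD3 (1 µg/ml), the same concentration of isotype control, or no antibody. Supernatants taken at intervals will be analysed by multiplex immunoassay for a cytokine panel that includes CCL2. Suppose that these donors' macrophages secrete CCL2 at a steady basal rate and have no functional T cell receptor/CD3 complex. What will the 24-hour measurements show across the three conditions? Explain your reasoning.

Anti-CD3 triggers secretion by engaging a signalling TCR/CD3 complex, which these macrophages lack. Any binding through Fc receptors is shared by the isotype control. Residual T cells could respond, but at over 99.5% purity there would be at most roughly 2,500 contaminating cells per aliquot, only some of them T cells, and six days without added T cell growth factors followed by washing should not enrich them. Their output is unlikely to shift CCL2 appreciably against the basal secretion of 500,000 macrophages already exposed to interferon-gamma.

At 24 hours, CCL2 will therefore have accumulated to essentially the same concentration with anti-CD3, isotype control and no antibody. The donors may differ in absolute level, but neither should show an anti-CD3 effect.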